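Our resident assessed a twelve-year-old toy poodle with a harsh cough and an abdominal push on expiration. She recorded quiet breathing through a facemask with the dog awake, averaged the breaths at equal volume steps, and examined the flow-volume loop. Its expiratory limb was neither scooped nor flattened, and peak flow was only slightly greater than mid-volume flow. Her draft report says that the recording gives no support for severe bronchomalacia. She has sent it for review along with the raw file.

The conclusion should wait until the breaths have been examined against time. Dogs with severe bronchomalacia can have just such a loop. They get most of the air out rapidly, so flow is still high at mid-volume. The abnormality follows as a faint outflow lasting most of expiration. It carries so little air that averaging at volume steps nearly erases it.

Return to the raw file and pick five to ten consistent breaths. Verify the flow zero, because a small offset adds up over a long exhalation. Let each expiration run until inspiration is clearly sustained, so that noise does not end it early, and call its duration Te.

First, graph flow against time and mark 25% of the expiratory peak. Time the interval from the descent through that mark to the end of expiration, then divide by Te. Expect this low-flow fraction to be around a tenth or less in health and often near three quarters in severe disease.

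Next, graph the unexhaled part of the tidal volume, V(t), against time and look for an exponential-looking decline. Compute 100 × ∫V(t)dt / (tidal volume × Te) across expiration. This area is 50% for uniform flow and shrinks when emptying comes early.

For support, divide the expiratory peak flow by the inspiratory peak flow. It tends to rise in these dogs, probably through abdominal effort. The ratio of expiratory to inspiratory time discriminates poorly.

Give the poodle's medians, treating a fraction above 0.14 or an area of 31% or less as suspicious. Revisit the traces if the values conflict or are marginal, and make sure any tail repeats and is not a mask leak or a pause. Retain the loop as a secondary figure for possible bronchitic scooping.

Word the report cautiously. These thresholds are provisional until checked against blinded bronchoscopy in our own coughing patients. They may not distinguish collapse from other causes of cough, and a normal reanalysis would not rule it out.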